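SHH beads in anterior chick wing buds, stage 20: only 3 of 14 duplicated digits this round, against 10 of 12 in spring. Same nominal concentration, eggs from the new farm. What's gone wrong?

My best bet is that the SHH has lost activity, particularly if it's the stock you used in spring. Freeze-thawing, storage and adsorption to plastic all lower the effective dose. If it's a new vial, check the product and lot, since unmodified SHH-N is much less potent than lipid-modified or enhanced versions. Use fresh, single-use aliquots stored at -80. For conventional SHH-N, soak Affi-Gel or heparin beads, whichever worked before, at about 1 mg/ml for an hour. Remove the wash buffer first, because carryover can badly dilute a 2 µl drop.

Next comes placement. Beads need to sit snugly under the anterior apical ridge and stay there for roughly a day to give full duplications. Check a few hours after grafting and again the next morning, and score displaced beads separately.

The new eggs are most likely to matter through timing, as flock and storage differences can shift development by several hours, and older buds respond less well. If you went by incubation time, stage each embryo and aim for 19 to 20. If you already did, and survival and the unoperated wings are normal, the farm is an unlikely cause.

Your existing wings offer a clue. If the three positives gained only an extra digit 2, suspect a low dose. If they are full mirror duplications and the other eleven are normal, suspect bead loss or uneven loading.

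Next round, compare old and fresh protein in the same batch of eggs, with about ten embryos each and a few buffer beads. Take three per group at 16 to 24 hours for a PTCH1 in situ, and leave the rest to day 10 for cartilage staining. If only fresh protein works, you have your answer. Include a few polarising region grafts or beads soaked in 0.1 mg/ml retinoic acid too. If those duplicate while both SHH groups fail, look at bead loading. If everything fails, try eggs from the old farm alongside.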